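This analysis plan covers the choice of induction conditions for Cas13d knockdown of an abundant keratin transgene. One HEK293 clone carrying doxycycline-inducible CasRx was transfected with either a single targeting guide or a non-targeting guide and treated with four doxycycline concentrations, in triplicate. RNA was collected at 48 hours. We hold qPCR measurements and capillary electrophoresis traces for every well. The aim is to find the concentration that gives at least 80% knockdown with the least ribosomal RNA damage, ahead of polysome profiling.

The analysis will use the electrophoresis traces directly. Ribosomal fragments become misleading when they are used to compare different Cas13d orthologs, since one enzyme can leave rRNA intact and yet disturb far more genes than another that cuts it. Such comparisons need an untargeted reporter or RNA-seq. Here every well contains the same CasRx, so differences in substrate preference cannot reorder the conditions. Ribosomal damage is also the very quantity we want to minimize.

1. We will calculate knockdown for each targeting well as one minus its normalized keratin level divided by the mean level in non-targeting wells at the same doxycycline concentration.

2. We will inspect the non-targeting traces for smearing. General degradation there would suggest a handling problem, and the affected batch will be prepared again.

3. We will integrate the 28S peak and the two fragment peaks below it, using the same windows and baseline rule for all samples. The RNA integrity number will not be the endpoint, because it can stay normal when these fragments are present.

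4. For each well, we will calculate the fragment fraction as the combined fragment area divided by the sum of the fragment and 28S areas. Subtracting the mean fraction of the matching non-targeting wells gives the guide-dependent fragmentation.

5. We will plot knockdown and guide-dependent fragmentation against concentration, showing every replicate. A two-way ANOVA on the unsubtracted fractions will test the concentration-by-guide interaction.

6. Among concentrations reaching 80% mean knockdown, we will select the one with the least fragmentation. If candidates are indistinguishable within replicate variation, we will take the lower concentration. If none reaches 80%, we will try another guide.

The report will identify the chosen condition as the one that best preserves rRNA at adequate knockdown in this clone. Polysome profiling can then proceed without an additional reporter experiment.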